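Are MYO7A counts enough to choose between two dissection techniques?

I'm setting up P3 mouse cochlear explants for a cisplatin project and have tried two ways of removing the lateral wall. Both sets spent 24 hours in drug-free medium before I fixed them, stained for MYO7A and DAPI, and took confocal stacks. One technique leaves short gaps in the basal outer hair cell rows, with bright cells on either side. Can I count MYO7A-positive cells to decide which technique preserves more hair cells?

A hasty total per explant would confuse the amount of tissue you recovered with how well its hair cells survived, so use matched regions and divide by length. With that precaution, MYO7A counting is appropriate.

The marker becomes misleading after heavy cisplatin exposure. Around 500 μM for a day can leave intact hair cells almost unstained, probably because protein synthesis is inhibited. Survival then has to be judged from phalloidin and nuclei. Your cultures were in drug-free medium throughout, so that cause is absent. Short gaps between bright neighbors are also just what dissection injury tends to produce.

Go ahead in the ordinary way.

1. Have a colleague code the files so that you cannot tell which technique you are scoring.
2. Choose segments at the same distance from the basal end in every explant. Decide on these positions beforehand so that the gaps do not draw your attention.
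3. Trace a line along the inner hair cell row and measure the length of each segment.
4. Step through the stack and count each MYO7A-positive cell body with an intact nucleus once. Keep inner and outer hair cells separate.
5. Divide each count by the segment length in micrometers and multiply by 100 to obtain cells per 100 μm.
6. Average the segments within each explant, then compare techniques. Account for ears from the same pup, since they are not independent.

Adopt the technique that consistently retains more cells and continuous rows. You can treat the gaps as real losses, and you need no extra stain or recovery period to make this decision. Revisit the scoring rule when the project moves on to day-long, high-dose cisplatin treatments.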